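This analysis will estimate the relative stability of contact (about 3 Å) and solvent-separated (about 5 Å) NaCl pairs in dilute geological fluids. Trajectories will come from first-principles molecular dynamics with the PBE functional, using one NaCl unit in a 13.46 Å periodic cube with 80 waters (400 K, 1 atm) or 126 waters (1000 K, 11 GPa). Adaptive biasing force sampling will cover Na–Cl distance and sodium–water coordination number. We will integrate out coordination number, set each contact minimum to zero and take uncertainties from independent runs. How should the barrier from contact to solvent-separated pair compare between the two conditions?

The calculated profile responds to the mean force between the ions. Its barrier is the cost of stretching the Na–Cl contact before a water molecule has moved in to compensate. The water densities are about 0.98 and 1.55 g/cm³. Compression improves dielectric screening, but heating to 1000 K disrupts dipole alignment enough that the net screening is somewhat weaker. Opening a gap in the tightly packed fluid also costs work: at 11 GPa, an activation volume of just 1 cm³/mol corresponds to 2.6 kcal/mol. Both effects point towards a higher barrier.

Periodic images also contribute to the force, since one pair in this cell is about 0.68 M. However, the barrier lies near 3.5–4 Å, well inside the 6.73 Å half-width, and the nearest image ions are over 9 Å away. Cubic symmetry cancels much of their influence. With a dielectric constant of a few tens, the residual between contact and barrier is roughly 0.1 kcal/mol or less, and it has the same sign at both conditions. That matters little against a likely difference of order 1 kcal/mol or more, although extrapolation to fully separated ions would need more care.

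Radial entropy could hide part of the difference. Even noninteracting ions would give a profile falling as −2RT ln r, which between 3 and 3.8 Å amounts to about 0.4 kcal/mol at 400 K and 0.9 at 1000 K. This term should be treated consistently, but neither it nor the smooth image term could create two wells separated by a barrier.

The contact-to-separated barrier should therefore be higher at 1000 K and 11 GPa in absolute energy, roughly a few kcal/mol against one or two at 400 K, and the planned calculation is suitable for showing this. It does not follow that dissociation is slower, because RT rises from 0.8 to 2.0 kcal/mol.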